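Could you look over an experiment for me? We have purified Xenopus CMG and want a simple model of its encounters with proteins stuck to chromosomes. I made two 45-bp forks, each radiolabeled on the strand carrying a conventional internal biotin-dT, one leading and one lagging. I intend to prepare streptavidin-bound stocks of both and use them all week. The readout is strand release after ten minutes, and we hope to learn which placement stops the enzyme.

Strand release reports two events at once: the helicase must load, and then it must travel. Your premade stocks could hamper loading enough to lose around half the signal, making a passable lagging-strand obstacle look inhibitory. I would proceed as follows.

1. Replace streptavidin with traptavidin, since streptavidin holds conventional biotin-dT well on single strands but escapes from duplexes. Check both annealed forks for retention in free biotin, without CMG, under your reaction conditions.
2. Keep the stocks bare. Assemble 5 nM fork, 50 nM CMG and 0.1 mM ATPγS, starting with two hours at 37°C if the frog enzyme tolerates it.
3. Now add enough traptavidin to shift all the DNA. Postponing this addition is the most important change.
4. Initiate with 2.5 mM ATP and excess biotin. After ten minutes at 30°C, quench and run a native gel without heating.

I can't promise that your geometry has this problem, so include traptavidin-first and traptavidin-free tubes. A real barrier, which I expect on the leading strand, will inhibit even when CMG loads first.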